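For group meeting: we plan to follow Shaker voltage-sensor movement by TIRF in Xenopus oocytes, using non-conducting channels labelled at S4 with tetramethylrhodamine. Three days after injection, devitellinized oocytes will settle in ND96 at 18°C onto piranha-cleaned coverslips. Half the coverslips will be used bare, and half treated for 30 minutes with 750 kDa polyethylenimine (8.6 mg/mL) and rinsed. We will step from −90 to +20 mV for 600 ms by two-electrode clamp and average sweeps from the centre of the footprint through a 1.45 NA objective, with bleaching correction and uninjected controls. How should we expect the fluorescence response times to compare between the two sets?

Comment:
We have the same channels and dye in both sets, so our first instinct might be to expect identical kinetics, with perhaps more signal on the stickier surface. Distance from the glass changes brightness in the evanescent field, but that should disappear when we normalise the traces. Bleaching is corrected, and uninjected oocytes cover background. Polyethylenimine's positive charge could shift activation, although a step to +20 mV should still move most sensors, so we would expect only a modest change in rate from that.

The harder question is whether the membrane we image receives the step we command. Two-electrode clamp controls the interior relative to the bath, which works when the outer membrane face is freely bathed. At the centre of our footprint, charging current must travel through a thin film of saline, perhaps 200 micrometres from the edge. Non-conducting channels remove the ionic current, but the capacitance still has to charge through that resistance.

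The delay is roughly resistivity times specific capacitance times radius squared, divided by four times the gap. Taking 80 ohm centimetres and one microfarad per square centimetre, we get about 80 milliseconds for a one-nanometre gap and eight for ten nanometres. Gating charge would lengthen both. Our electrodes could report a fast clamp throughout, because most of the oocyte faces open bath.

So which surface leaves the narrower gap? We usually think of polycations as pulling cells closer, but devitellinized membrane on piranha-cleaned glass resembles a patch pipette forming a seal. A very large, branched polymer applied at this concentration should instead leave a hydrated, ion-permeable cushion. Microvilli could hold the bare gap open, though adhesion will tend to flatten them.

We therefore expect slower responses on bare glass, plausibly tens to hundreds of milliseconds, and faster ones on polyethylenimine, nearer Shaker's true kinetics. We are moderately confident of the direction and less so of the size, and would attribute the lag to local charging.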